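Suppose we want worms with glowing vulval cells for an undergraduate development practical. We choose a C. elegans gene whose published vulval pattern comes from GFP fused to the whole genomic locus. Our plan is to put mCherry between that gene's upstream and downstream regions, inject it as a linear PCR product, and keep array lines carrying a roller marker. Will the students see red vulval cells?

Work backward from the published image. It reflects everything in the reporter: flanks, exons and introns. Our construct keeps only the flanks, which the image never showed to be sufficient. Rolling, meanwhile, tells us only that a worm carries an array.

What we dropped can matter. The glb-12 flanks drive somatic gonad expression from arrays only with native introns present, possibly through enhancers within them. Injected DNA joins into arrays, and for glb-12, introns supplied as separate pieces give usable expression. Our vulval gene may have no such need, so the reasoning leads to a comparison.

Amplify all its introns from genomic DNA as short PCR products. Prepare one mix with the construct at 50 ng/µL, the marker and the fragments at 2–6 ng/µL, starting at 2 ng/µL each if there are three. Prepare another without fragments, matched for total DNA. Examine the vulval cells in about ten animals from each of three lines per mix.

We will inject both mixes and choose the class strain by its vulval fluorescence.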